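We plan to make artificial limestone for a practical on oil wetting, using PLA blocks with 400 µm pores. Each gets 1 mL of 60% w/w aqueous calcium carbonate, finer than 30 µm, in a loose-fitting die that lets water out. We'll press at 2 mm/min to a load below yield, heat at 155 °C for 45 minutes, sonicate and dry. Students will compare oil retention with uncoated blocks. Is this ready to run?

Think about how long the stroke lasts, given that the die leaks. At your setting, 5 mm of travel takes two and a half minutes. A paste under pressure can respond by moving as a whole or by shedding its liquid, and the longer it has to shed liquid, the less able it is to move. Eventually the press may just be loading a bed of damp solids.

That is probably what happens to carbonate slurry above a PLA block. The explanation is unconfirmed and the shortfall hasn't been quantified, but pressing at 1–5 mm/min does leave a scarce coating. You would see water emerge and the load arrive on target, with nothing to warn you. Your students would then compare plastic with mostly plastic, and could conclude that a carbonate surface makes little difference to oil retention.

Change the plunger speed before you start, since wide pores and adequate force don't ensure filling. Use 100–200 mm/min right up to your chosen load, then stop. Going faster brings no further gain. Rehearse on a spare and reduce the stop trigger if it overshoots. Heat with the packed powder still in place, and after cleaning, look for a mass gain of roughly 6–8% of the final mass. Cut one block open too. If its middle is sparsely coated, confirm that the plunger really held its speed before you alter the load or the slurry.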